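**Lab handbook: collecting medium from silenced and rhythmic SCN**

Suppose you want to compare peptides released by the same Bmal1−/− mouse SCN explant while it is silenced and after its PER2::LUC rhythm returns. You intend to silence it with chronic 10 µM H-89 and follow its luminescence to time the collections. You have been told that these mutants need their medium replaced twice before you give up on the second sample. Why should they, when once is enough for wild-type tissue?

The cause is unknown. The extra wash may matter, or the mutants may simply need longer. What happens is that wild-type explants resume cycling immediately after chronic H-89 is removed, whereas Bmal1−/− explants usually restart only after a second washout. This comes from qualitative observation, with no measured recovery rate behind it.

1. Save the treatment medium and lift the membrane into a new dish containing 1.2 ml of drug-free recording medium with 0.1 mM luciferin. This gives you the silenced sample and the first wash.
2. Keep recording at 36 °C. A flat trace at this stage does not show that the slice is spent.
3. Transfer arrhythmic mutants to fresh medium again. No interval is established, so try three to seven days after the first wash.
4. Record for another week. Washing and then waiting covers both explanations.
5. Fit the baseline and mark individual peaks, because even untreated mutants have widely varying intervals averaging about 18 hours.
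6. Collect the rhythmic sample once peaks recur, and drop a slice from the pairing only if it stays flat through step 4.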